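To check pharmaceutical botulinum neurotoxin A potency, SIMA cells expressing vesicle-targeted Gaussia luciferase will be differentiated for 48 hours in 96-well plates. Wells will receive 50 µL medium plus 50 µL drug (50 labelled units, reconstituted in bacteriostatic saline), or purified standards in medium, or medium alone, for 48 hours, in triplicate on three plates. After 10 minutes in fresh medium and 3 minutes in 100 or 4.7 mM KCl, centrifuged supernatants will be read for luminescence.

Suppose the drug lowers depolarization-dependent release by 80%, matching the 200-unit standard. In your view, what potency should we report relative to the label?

Reading your result against the standard would give 200 units from 50, or four times the label, but that assumes toxin is the only relevant difference between wells. Your drug wells also contain bacteriostatic saline, which normally has 0.9% benzyl alcohol. After mixing, that is 0.45%, or roughly 40 mM, for 48 hours. This membrane-active anaesthetic can disturb excitability and injure cultured cells at such concentrations, so it could plausibly explain much of the 80% drop. Ten minutes in fresh medium won't reverse that injury, and subtracting low-potassium release won't correct for lost or unresponsive cells.

The drug wells also have half-strength medium. That probably matters less, but it pushes in the same direction. Neither effect cancels, because your standards and untreated wells receive only medium.

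I wouldn't report a potency from this run, since the apparent 400% is most likely inflated by the preservative and the true value can't be recovered from these data. Reconstitute in preservative-free saline or medium, match saline and excipients across standards and controls, and compare dilution series for parallelism. Include bacteriostatic saline alone with a viability readout to measure the artefact, and check SNAP-25 cleavage to confirm that inhibition reflects toxin activity.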